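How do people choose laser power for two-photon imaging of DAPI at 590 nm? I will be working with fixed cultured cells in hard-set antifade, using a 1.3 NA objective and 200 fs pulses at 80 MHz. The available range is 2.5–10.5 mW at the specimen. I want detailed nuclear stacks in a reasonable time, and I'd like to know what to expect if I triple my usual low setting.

Most people would first reach for the cubic bleaching rule known from certain other dyes, get 27 times faster fading, and turn the laser back down. Under your conditions the increase is only 3–9 times. Treat ninefold as your working allowance.

You also finish each image sooner, so the deciding quantity is dye lost per photon collected. That could go either way, particularly above about 7 mW, where extra power buys gradually less signal.

To find out, use three fresh fields for the usual setting and three for the higher one. Begin each with a short image at the same low power, then scan at the assigned power until fading can be measured. Don't alter the gain or let pixels clip. Divide each nucleus's cumulative background-subtracted counts by its brightness in the short image, and plot its remaining signal fraction against the result.

Switch to the higher power when its curve overlaps or tops the other and the nuclei look undamaged. If it sinks faster or damages them, carry on with your usual setting.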